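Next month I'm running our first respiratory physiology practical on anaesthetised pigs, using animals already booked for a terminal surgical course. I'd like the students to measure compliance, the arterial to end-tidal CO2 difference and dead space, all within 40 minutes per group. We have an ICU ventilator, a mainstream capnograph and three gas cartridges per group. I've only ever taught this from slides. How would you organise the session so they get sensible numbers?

I'd have each group do gases first and compliance last, because inspiratory holds disturb the following CO2 readings.

Have the pig stable beforehand, with an arterial line and someone dedicated to anaesthesia. Use volume control at 8 mL/kg, PEEP 5 and about 20 breaths a minute, adjusted to an end-tidal near 40 mm Hg, with no spontaneous effort.

- Spend minutes 0 to 10 on briefing, leaving the ventilator alone.
- From 10 to 15, draw a gas while recording end-tidal and mixed expired CO2.
- From 15 to 28, raise PEEP to 10 if blood pressure allows, wait ten minutes and repeat. Keep the third cartridge spare.
- From 28 to 33, use brief inspiratory and expiratory holds. Compliance is tidal volume divided by (plateau pressure minus total PEEP).
- Finally, restore baseline and calculate. Dead-space fraction is (arterial minus mixed expired PCO2) divided by arterial.

Expect compliance around 1 mL/cm H2O/kg, a CO2 gap of 0 to 8 mm Hg and dead space around 0.4 to 0.6.

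Check now that your capnograph is volumetric. Otherwise, collect exhaust gas in a bag with bias flow off, since end-tidal alone only estimates the alveolar component.

Confirm that the ethics approval covers these additions, rehearse once, and go before the surgery if possible, since blood loss widens the gap. Save the rehearsal data as a fallback.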